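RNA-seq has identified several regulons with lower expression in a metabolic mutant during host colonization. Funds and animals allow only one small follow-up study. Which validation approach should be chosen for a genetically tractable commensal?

I would repeat the colonization with wild type, mutant and a chromosomally complemented strain, using RT-qPCR on two or three genes per regulon. This tests both reproducibility and whether the mutation is responsible.

Use five or six animals per strain across several cages, matching the original site and time. Normalize to three validated bacterial reference genes and plate every sample.

Include a few host-induced genes outside those regulons, since a starved mutant may struggle to induce anything, even with normal ribosomal and stringent-response transcripts. If yours isn't growing and mostly misses host-induced genes, put an unrelated inducible reporter in all three strains. Induce some animals soon after inoculation and others shortly before the main harvest, with vehicle controls. Normal late induction justifies pursuing specific regulation, while an early response lost only in the still viable mutant suggests a general expression defect.

Choose promoter fusions instead if location matters most, or competition with regulon knockouts if the question is fitness. Freeze spare tissue either way.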